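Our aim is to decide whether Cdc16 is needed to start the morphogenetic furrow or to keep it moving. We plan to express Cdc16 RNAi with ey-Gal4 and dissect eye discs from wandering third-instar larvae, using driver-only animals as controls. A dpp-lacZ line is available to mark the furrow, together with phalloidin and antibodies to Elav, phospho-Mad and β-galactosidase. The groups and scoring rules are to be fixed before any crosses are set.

The primary analysis will use animals lacking dpp-lacZ. In eye discs, this reporter makes partial Cdc16 knockdown more severe, so that a furrow which would have formed and moved poorly never appears. Controls tolerate the reporter, so including it in every group would conceal the interaction.

1. We will use parents heterozygous for the reporter to obtain carrier and noncarrier siblings from both the knockdown and control crosses.
2. All larvae will develop at one temperature, under conditions that leave the knockdown defect partial. An already maximal defect could not reveal enhancement.
3. Discs will be stained with phalloidin and for Elav. β-galactosidase will identify carriers but will play no part in scoring severity.
4. For each disc, we will record furrow presence and calculate Elav-positive area divided by eye field area.
5. In noncarriers, a furrow and photoreceptors at the posterior midline will count as initiation. Initiation followed by less advance than in controls will count as impaired progression.
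6. Phospho-Mad in those same discs will provide the measure of Dpp activity.
7. We will compare the two classes of knockdown sibling on both scores from step 4. A consistent difference will be reported as modification by the reporter or something inherited with it.

Is this certain to settle the matter? We can rely on noncarriers to show the knockdown's own effect, however the enhancement arises. The sibling comparison has a narrower reach, because it detects modification without separating the construct from its insertion site or linked background. Our stocks also need not show enhancement, which is known for a single dpp-lacZ line with one RNAi line and driver. Neither limit affects the primary analysis.

We will therefore claim an initiation defect only if the furrow fails to start in knockdown animals without the reporter.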